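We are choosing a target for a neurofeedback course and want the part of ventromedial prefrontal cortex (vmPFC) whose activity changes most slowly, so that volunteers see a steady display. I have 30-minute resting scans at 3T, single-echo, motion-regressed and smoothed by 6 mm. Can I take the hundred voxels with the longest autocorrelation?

Near the sinuses, breathing and movement probably create slow fluctuations that survive smoothing. Poorly measured voxels can therefore look the most persistent, and your volunteers might train on artifact.

Calculate temporal signal-to-noise ratio (tSNR) as each voxel's mean, taken before denoising, over its temporal standard deviation. Plot decay time against it to check for a downward slope, since findings vary between labs. Regress out tSNR, repeat separately in an independent acquisition, and correlate the residual maps. Choose a patch that stays slow in both, remembering that anatomical artifacts can also recur.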